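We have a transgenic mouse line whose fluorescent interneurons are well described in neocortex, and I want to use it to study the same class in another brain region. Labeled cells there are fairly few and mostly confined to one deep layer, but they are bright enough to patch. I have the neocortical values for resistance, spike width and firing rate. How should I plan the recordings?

First establish what the line labels there. Sparse or displaced labeling may mark a different cell type, and widening the neocortical ranges will not cover that. G42, for instance, marks fast-spiking cells of about 65 MΩ in neocortex, but its piriform cells adapt strongly, with roughly 450 MΩ resistance, 1 ms spikes and 70 Hz maximum rates.

1. Compare the density and layering of your cells with a broad Cre reporter or immunostaining in the target region. A marked mismatch puts their identity in question.

2. Set current steps to the desired voltage change divided by measured input resistance. At 450 MΩ, 10 pA produces 4.5 mV, so use 5–10 pA increments for passive measurements and about 10 pA near rheobase. Sampling at 20 kHz handles 1 ms spikes, but fast-spiking controls need more.

3. Patch labeled neocortical cells in the same slices. If they behave normally, slice health and technique are unlikely to explain a regional difference.

4. Record local Cre-labeled cells as your benchmark. For every cell, measure resistance, time constant, rheobase, spike half-width, maximum rate, sag, last-to-first interspike interval ratio and interval variability. Convert each measure across cells using z = (value − mean)/standard deviation, then cluster with Ward's method. If your reporter cells form their own group, do not use them to represent the class.

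5. Stain for the class marker. If the reporter proves unrepresentative, switch to a validated broad line, such as PV-Cre for piriform parvalbumin cells.

Sparseness alone does not settle the matter, since the somatostatin reporter GIN is sparse in piriform cortex yet remains regular-spiking. The G42 figures also rest on thin evidence from young mice, and parvalbumin expression in those piriform cells is unconfirmed. Let pilot recordings at your own animals' age set the final protocol.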